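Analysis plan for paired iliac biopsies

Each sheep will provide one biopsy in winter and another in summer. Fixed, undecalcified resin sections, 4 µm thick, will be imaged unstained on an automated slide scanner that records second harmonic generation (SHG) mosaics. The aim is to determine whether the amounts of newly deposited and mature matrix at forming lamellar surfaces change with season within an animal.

Each mosaic will be registered, using osteocyte lacunae, to a calcium map of the identical section. Mineral will define bone, with the mineralization gradient classified separately. The adjoining band with SHG but little calcium will provisionally count as deep osteoid. We expect this fibril-poor band to be brighter than mature bone, possibly because mineral attenuates SHG, so labeling the brightest matrix as mature would reverse the classes. Because evidence is limited, we will check in each biopsy that (osteoid − background)/(bone − background) exceeds one in neighboring, similarly oriented regions.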